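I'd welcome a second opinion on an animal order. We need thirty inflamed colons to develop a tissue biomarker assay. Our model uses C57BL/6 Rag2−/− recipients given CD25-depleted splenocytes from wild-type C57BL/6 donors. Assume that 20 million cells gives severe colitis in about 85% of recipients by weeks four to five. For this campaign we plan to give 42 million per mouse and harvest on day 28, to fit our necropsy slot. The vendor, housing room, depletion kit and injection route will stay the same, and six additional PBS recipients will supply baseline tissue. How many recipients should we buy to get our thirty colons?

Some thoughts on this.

At 85%, thirty colons means 36 recipients on average, or about 40 with a margin for chance. The natural assumption is that 42 million cells will bring disease on sooner and make day 28 safe. But that 85% belongs to 20 million cells, so I need to consider whether a larger inoculum could give less colitis.

CD25 depletion leaves behind Foxp3-positive cells that express little or no CD25. These can regain it and expand in a lymphopenic host, fed by IL-2 from the effectors. Doubling the dose leaves their starting proportion unchanged, which at first reassures me. However, this disease depends on a relatively small number of microbiota-reactive clones proliferating intensely in an empty compartment. More cells fill that compartment sooner, increase competition and supply a broader regulatory repertoire. The larger graft could therefore behave more like immune reconstitution, with milder or later inflammation. I can't tell whether a twofold increase crosses that threshold, but with whole splenocytes at this dose I consider it a serious risk, and a few spare mice would not cover it.

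The unchanged vendor, room and kit make shifts in flora or depletion quality minor worries. Timing matters more, because day 28 is the early edge of the stated window. If I allow for that by assuming 75% are ready at the established dose, 44 recipients would yield about 33 inflamed colons, with close to a nine in ten chance of reaching thirty. That percentage is a planning allowance, but I have no defensible equivalent for 42 million cells.

I would stay at 20 million cells and buy 50 mice, 44 for transfer and six for PBS.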